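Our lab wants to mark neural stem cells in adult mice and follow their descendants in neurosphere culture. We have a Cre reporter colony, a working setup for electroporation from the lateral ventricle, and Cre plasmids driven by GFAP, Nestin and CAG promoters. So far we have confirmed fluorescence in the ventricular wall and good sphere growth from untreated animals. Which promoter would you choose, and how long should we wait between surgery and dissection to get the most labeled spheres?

None of those plasmids is likely to give you labeled spheres, whether you wait one week or eight. The route of delivery appears to decide which cells are marked. Roughly nine in ten lie at the ventricular surface, and the lineage that founds spheres is essentially missed. The marked cells do generate occasional neuroblasts, which makes the approach look more promising in sections than it proves in culture.

Here is the plan I would follow.

First, obtain GFAP-CreERT2 mice, cross them to your reporter and induce with tamoxifen. The driver is already in the genome, so labeling no longer depends on access from the ventricle. The price is recombination in deeper astrocytes as well. For any question that concerns only cultured cells, simply transfect sphere cells.

Second, start with about three animals per method. Including electroporation is a reasonable local check, as the evidence against it is limited to small groups of young adults and one protocol. Use tamoxifen induction as the positive control, and examine sections from additional electroporated mice to exclude failed delivery.

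Third, write down the size that qualifies as a sphere before you open the incubator. Keep a separate column for fluorescent clumps of 5-10 cells. Electroporated cells produce these by day 7, most abundantly near day 14, and hardly any remain at day 28.

Fourth, dissociate and replate candidate spheres to see whether they renew themselves. The little clumps will not, and extra feeding or supplementation with FGF2 or LIF will not change that.

Finally, measure the labeled fraction, p, among qualifying spheres, and use mice = labeled spheres wanted / (p × spheres per mouse). Zero positives among N spheres puts the rough 95% ceiling at 3/N, leaving aside differences between animals. Treat that outcome as a reason to change methods, however good the sections look.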